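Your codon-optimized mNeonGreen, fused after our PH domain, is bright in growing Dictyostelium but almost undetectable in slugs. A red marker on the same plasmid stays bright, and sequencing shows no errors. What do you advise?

My best bet is the tag's position. In Dictyostelium, mNeonGreen with its own C terminus free, as yours is, can be bright during growth but lose most of its signal in slugs, possibly through degradation. The bright red marker argues against plasmid loss, and bright growing cells make codon usage an unlikely cause.

If your PH domain tolerates it, move mNeonGreen to the N terminus with a flexible linker. If the tag must come last, use the yellow protein Achilles, which works with 488 nm excitation and a GFP filter. The loss may not occur everywhere, and reversal may not rescue your fusion, so compare both with your original in growing cells and slugs, keeping the vector, promoter and settings the same.

If the red and green genes have different promoters, suspect that too. Discoidin promoters shut down during development, and actin promoters can decline. Use the one driving your red marker, or ecmA or pspA for prestalk or prespore cells.

The third possibility is that the probe has left the membrane because its lipid is scarcer, leaving a faint, diffuse signal.

To distinguish these, dissociate a few slugs and compare total green per cell with growing cells at identical settings. Similar totals point to redistribution or imaging depth, so image surface cells in slugs containing 5 to 10% labeled cells. If the total drops, run RT-qPCR and an anti-mNeonGreen blot on both stages (anti-GFP won't recognize it). Less transcript implicates the promoter, whereas steady transcript with missing or clipped protein suggests degradation.

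Develop an unfused Achilles control with the same promoter too, since unfused mNeonGreen can itself fade. If it stays bright and none of the fusions does, switch to another PH domain that binds the same lipid.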